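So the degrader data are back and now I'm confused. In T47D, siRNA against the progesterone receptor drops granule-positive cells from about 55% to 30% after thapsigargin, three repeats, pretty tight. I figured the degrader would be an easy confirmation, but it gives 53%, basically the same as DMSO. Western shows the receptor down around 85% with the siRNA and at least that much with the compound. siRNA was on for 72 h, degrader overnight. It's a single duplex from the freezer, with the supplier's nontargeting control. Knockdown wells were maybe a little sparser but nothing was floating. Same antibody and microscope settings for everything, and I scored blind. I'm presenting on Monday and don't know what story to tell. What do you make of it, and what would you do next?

My best bet is an siRNA off-target effect. The degrader removes at least as much receptor without changing granules, and a single duplex can be reproducibly misleading. I'd consider four explanations, in this order:

1. The duplex hits something else. Test two or three independent siRNAs at about 5 to 10 nM, and try the original in a receptor-negative line such as MDA-MB-231. An effect there would strongly indicate off-target activity.
2. The phenotype needs prolonged receptor loss. Run the degrader for 72 hours, replenishing daily, and confirm depletion at the end. Check that both PR-A and PR-B disappear with each method.
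3. Density or slower growth changes the stress response. Seed so that wells reach matching confluence on the day of thapsigargin treatment.
4. The transcript matters, and only the siRNA removes it. Androgen receptor mRNA may speed granule assembly in mildly stressed, antagonist-treated prostate cancer cells, but this may not extend to your system. Check by qPCR that PGR mRNA falls with siRNA and persists with the degrader.

I'd put the new duplexes and the 72-hour degrader in one experiment. If both reduce granules, you have a slow, receptor-dependent effect, which you can confirm by siRNA-resistant rescue. If only the original duplex does, drop the receptor hypothesis. If the new duplexes work but the degrader still doesn't, try rescue with an untranslatable, siRNA-resistant transcript. CRISPR knockout is the fallback for mixed results, though a frameshift may leave the RNA behind.

On Monday, show both datasets with the westerns and say: "One siRNA reduces granule-positive cells from 55% to 30%, but comparable overnight depletion with a degrader does not. We are now testing whether this reflects an off-target effect, the duration of receptor loss or, less likely, a role for the transcript."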